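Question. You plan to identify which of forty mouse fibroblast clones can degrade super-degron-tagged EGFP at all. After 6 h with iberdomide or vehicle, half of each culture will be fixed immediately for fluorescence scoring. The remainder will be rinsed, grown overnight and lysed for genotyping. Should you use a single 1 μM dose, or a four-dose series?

Model answer. A generous dose followed by a rinse raises the question of whether the drug's action really ends. Large excesses can have effects that outlast removal, possibly through retention in cells. After 1 μM iberdomide, tagged EGFP rises at 3 h and declines by 6 h, and the rinsed cultures may well do this.

However, the scored cells are fixed before any recovery begins. The others supply only DNA, whose sequence does not depend on how much EGFP returns. Neither measurement can be changed by a relapse, and a series would quadruple the treated wells for a yes-or-no answer.

Use the single 1 μM dose. Compare each clone with its vehicle control, and score those that lose most of their fluorescence as able to degrade the reporter.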